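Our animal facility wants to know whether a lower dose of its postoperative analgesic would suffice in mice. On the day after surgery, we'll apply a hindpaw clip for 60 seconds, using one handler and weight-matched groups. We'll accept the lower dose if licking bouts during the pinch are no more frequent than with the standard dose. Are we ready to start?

Your decision rests on one behavior failing to increase. That is weak reassurance wherever worsening distress can divert an animal into a different behavior.

With a clip on, a strongly responding mouse may lick less while shaking its paw more, probably because it can't easily do both. This hasn't been established after surgery, but if it happens, undertreated mice would pass your test and you would adopt an inadequate dose.

Please add shaking time as a main outcome first. Film a baseline, the pinch and about five minutes after removal, and score seconds and bouts of both behaviors throughout. More shaking and lingering licking, compared with the standard dose, count against the lower dose even if licking under the clip falls. A low licking count is reassuring only when neither has increased and the mice move normally.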